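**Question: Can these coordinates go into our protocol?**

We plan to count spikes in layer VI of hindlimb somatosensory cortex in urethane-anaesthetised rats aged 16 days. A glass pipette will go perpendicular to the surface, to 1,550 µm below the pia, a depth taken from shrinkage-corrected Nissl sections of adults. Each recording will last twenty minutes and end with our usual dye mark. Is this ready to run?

**Best answer**

You're carrying a number between groups, which can bias it toward its source. Mitochondrial inhibitor doses taken from human cells, for instance, can leave mouse melanoma cells still respiring, possibly because a binding site differs.

But the groups must differ in whatever sets the number. That is true of delta-wave landmarks: immature middle-layer currents put the reversal at 750–900 µm in these pups, against 400 µm in adults, so copying it lands you too shallow.

Your coordinate comes from stained anatomy and depends only on layer thickness, which is already similar to the adult's by this age. Nothing in your plan infers a layer from wave polarity. Zero at the pia, advance to 1,550 µm without scaling, and record and mark as usual.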